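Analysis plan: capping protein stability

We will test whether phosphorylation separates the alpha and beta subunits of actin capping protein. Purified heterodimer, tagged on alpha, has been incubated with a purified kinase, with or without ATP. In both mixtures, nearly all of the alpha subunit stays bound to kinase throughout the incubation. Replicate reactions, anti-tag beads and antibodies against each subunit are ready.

A subunit pulldown can conceal remodeling when the kinase occupies only a sliver of the complexes, because the overall loss is roughly the occupied fraction times the proportion altered. That circumstance calls for capturing the kinase and comparing the subunits attached to it. Here occupancy is close to complete, so any loss will appear at almost full size.

We will therefore capture tagged alpha as usual, blot for both subunits and compare beta/alpha with and without ATP across replicates. A steady ratio will count as evidence against substantial dissociation under these conditions.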